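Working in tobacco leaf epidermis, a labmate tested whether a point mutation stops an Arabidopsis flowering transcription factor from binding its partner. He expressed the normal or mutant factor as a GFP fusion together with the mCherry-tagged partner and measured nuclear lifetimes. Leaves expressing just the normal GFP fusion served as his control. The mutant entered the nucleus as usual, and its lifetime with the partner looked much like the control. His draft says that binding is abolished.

The draft's claim does not yet follow, because he has never measured the mutant fusion by itself. He is assuming that GFP has the same lifetime on both proteins. That can fail even when the altered residue is distant, the linker is flexible and the protein goes where it should. If the mutant's starting lifetime were roughly a tenth longer, about 10% FRET would bring it back to the control value, and intact binding would look like none. There is little evidence on how common this is, in plants or elsewhere, but checking takes only one more infiltration per experiment.

He should express each GFP fusion with and without the partner and image the nuclei in one sitting under unchanged settings. For each fusion, he should divide the amplitude-weighted lifetime with partner by its lifetime alone and subtract the result from one. If the two partner-free lifetimes disagree beyond replicate variation, he should also recheck the construct and its emission spectrum.

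An efficiency still near zero, with ample acceptor present, would support impaired binding, which he should confirm independently.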